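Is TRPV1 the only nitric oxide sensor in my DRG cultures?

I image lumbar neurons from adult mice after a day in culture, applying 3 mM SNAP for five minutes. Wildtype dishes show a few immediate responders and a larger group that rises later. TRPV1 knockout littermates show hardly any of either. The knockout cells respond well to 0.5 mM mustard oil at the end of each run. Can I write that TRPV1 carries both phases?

Not yet. The late phase may be carried by TRPA1 that has become less responsive in the absence of TRPV1. Your mustard oil dose is strong enough to activate cells with reduced sensitivity, so it cannot exclude this.

The most informative experiment uses wildtype neurons. Give 1 µM BCTC to block TRPV1, or 100 µM AP-18 to block TRPA1, from three minutes before SNAP. Score onsets before and after about one minute separately, recording both frequency and size. If BCTC eliminates the early phase but spares most of the late one, and AP-18 removes the late one, TRPV1 is probably supporting a TRPA1 response.

Next, pretreat knockout dishes for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, and look for partial recovery relative to untreated dishes. Identically treated double knockouts should stay at background while responding to ATP.

This explanation rests on little evidence, and other labs' findings are mixed, so rely on those controls. Pilot any other agonist afresh, as lidocaine and hemin still activate many neurons lacking TRPV1.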